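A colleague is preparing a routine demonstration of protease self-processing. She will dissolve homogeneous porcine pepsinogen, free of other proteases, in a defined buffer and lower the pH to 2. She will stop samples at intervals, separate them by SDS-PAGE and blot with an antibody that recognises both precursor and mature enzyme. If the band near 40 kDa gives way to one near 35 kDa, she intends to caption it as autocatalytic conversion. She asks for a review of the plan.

The plan and the caption are sound. A smaller band is ambiguous when something besides the protein under study could have produced it. That is the difficulty with proteases overexpressed in cells. In melanoma cells, the calpain-3 variant hMp84 and its inactive mutant give similar fragments, so those bands do not establish self-cleavage. Cellular samples bring other enzymes with them, both before and after lysis.

Her starting material is pepsinogen free of other proteases, and the only additions before sampling are buffer and acid. There is no second enzyme to cut it in the reaction, and no cell extract to introduce one afterwards. Brief acidification triggers the precursor's own activity, and any pepsin that goes on to cut neighbouring molecules comes from that same precursor. Both routes count as autocatalytic conversion, which is all that she intends to claim.

She should run the time course as written and caption the shift from about 40 to 35 kDa as the autocatalytic conversion of pepsinogen to pepsin.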